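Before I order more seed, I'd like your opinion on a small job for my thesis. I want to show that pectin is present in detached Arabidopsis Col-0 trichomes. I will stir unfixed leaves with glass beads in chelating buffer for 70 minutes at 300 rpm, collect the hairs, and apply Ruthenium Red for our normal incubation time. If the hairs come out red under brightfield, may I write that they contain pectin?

Yes, and you can keep your normal incubation time.

Gentle stirring does cause trouble when Col-0 trichomes are stained with Toluidine Blue O. Most stirred hairs are still pale after five minutes in that dye, even though they contain pectin, and they should be given at least an hour. Your stain is Ruthenium Red. With it, stirred and vortexed Col-0 trichomes show no visible difference, and the stirred ones need no additional time.

Collect the hairs as you describe, stain them in your usual way, and photograph representative fields under brightfield. Read the colour in the trichomes themselves, since a red clump stuck to a hair tells you only about the clump. In your methods, give the stirring speed, the time in buffer and the staining conditions.

Your claim is that pectin is present, which is just what this stain can support. Even colour wouldn't prove that the hairs had kept their full original amount, but you aren't claiming that. Go ahead, and describe red trichomes as containing pectin.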